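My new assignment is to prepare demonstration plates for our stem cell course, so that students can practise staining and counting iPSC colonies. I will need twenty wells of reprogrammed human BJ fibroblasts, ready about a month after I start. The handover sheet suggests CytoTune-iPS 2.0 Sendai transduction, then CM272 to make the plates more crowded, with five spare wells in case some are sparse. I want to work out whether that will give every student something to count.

Following that sheet, I would hand out blank plates. BJ fibroblasts make no colonies when CM272 comes after Sendai, and my five spares would fail along with the rest. I can see the appeal, since the compound approximately triples human fibroblast colony numbers with inducible lentivirus and also aids episomal plasmids. To keep it, I would have to use one of those delivery systems. The class only needs colonies, which Sendai produces very efficiently by itself. I am crossing out CM272 and preparing the twenty wells without it.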